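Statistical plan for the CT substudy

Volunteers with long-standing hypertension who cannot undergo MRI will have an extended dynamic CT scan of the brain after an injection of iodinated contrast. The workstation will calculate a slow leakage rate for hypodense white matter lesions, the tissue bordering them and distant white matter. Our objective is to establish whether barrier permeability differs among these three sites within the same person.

Above all, we will model leakage by site both with and without plasma volume (vp, the Patlak intercept), allowing for repeated measures, because the slope merges permeability with vessel surface. We will report vp and both sets of contrasts with confidence intervals. Earlier findings on lesion and border vp are mixed, so we will examine each direction ourselves.

A surviving increase will count as suggestive. A vanishing one will not exclude leakier walls, since lesions may have scarcer, dilated vessels containing more plasma per unit surface.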